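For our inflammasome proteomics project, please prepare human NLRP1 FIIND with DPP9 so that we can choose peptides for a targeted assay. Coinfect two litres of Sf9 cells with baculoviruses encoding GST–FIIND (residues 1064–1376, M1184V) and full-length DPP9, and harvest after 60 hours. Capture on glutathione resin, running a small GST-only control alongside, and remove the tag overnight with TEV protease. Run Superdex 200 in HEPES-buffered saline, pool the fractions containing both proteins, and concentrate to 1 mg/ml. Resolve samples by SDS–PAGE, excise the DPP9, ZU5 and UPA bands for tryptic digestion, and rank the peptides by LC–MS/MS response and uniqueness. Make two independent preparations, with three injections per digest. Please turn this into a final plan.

Since the product I need is a peptide list, the preparation mainly has to give me identifiable bands with the right sequences. FIIND cleaves itself between residues 1212 and 1213, so I expect ZU5 near 17 kDa, UPA near 19 kDa, some uncleaved material near 35 kDa and DPP9 near 100 kDa. The two small bands could overlap, but their sequences differ, so a little mixing would not misassign peptides.

DPP9 is an active peptidase as well as a binding partner, and it has all night to trim accessible N termini. At worst I would expect it to alter a terminal peptide, leaving the internal ones intact, and it will be denatured before trypsin is added. Those terminal peptides are poor candidates anyway, because they come from construct boundaries, the TEV scar or autoprocessing.

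GST dimerises, which could distort the assembly, but it comes off before gel filtration and I am making no claim about stoichiometry. Glutathione resin will probably also capture insect GSTs. These, the free tag and TEV all run at roughly 23 to 28 kDa, above my small bands, and should largely separate from the complex on Superdex 200. The GST-only control will help identify what remains.

M1184V should favour autoprocessing, which helps me, but it also changes one tryptic peptide. That peptide would report only one allele, as the uniqueness assessment will show, just as it will expose any DPP9 peptides shared with DPP8. I am fairly confident that none of this threatens the shortlist, although response in a clean digest only approximates performance in lysate.

I will proceed as written: coinfect two litres, harvest at 60 hours, capture alongside the GST control, cleave overnight, pool the shared Superdex fractions and concentrate to 1 mg/ml. I will digest the three bands from each of two independent preparations, inject each digest three times, and rank by response and uniqueness.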